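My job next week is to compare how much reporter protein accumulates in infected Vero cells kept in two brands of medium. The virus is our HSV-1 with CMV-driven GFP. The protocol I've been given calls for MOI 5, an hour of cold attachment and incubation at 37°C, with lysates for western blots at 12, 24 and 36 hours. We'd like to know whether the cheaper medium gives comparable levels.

This is a bulk time course, so I should ask whether each lysate represents a reasonably uniform population. Cold attachment doesn't guarantee that. The reporter comes on across upward of three hours, and if I were lysing every twenty minutes during that stretch, I'd be averaging cells that had started with cells that hadn't. That would be the occasion for 39°C and MOI 20.

But my first lysate is at 12 hours, and the others follow at 12-hour gaps. The switching-on period is over well before I collect anything, and it is short beside the spacing. Whatever makes some cells late, it won't confuse one of these time points with the next. Extra heat would also take the comparison away from the temperature at which we actually use the media.

What I do need is equal cell numbers, one virus stock, independent replicates and a mock for each medium. I'll collect detached cells along with the monolayer and keep the blots in their linear range. The infection stays as written, at MOI 5 and 37°C.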